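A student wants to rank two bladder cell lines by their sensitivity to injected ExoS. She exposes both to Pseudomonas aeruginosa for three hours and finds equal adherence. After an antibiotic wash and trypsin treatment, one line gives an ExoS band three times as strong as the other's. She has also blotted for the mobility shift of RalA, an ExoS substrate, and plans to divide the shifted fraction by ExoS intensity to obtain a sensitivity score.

Bands like hers arise from whatever ExoS escapes trypsin, including protein injected from the surface and protein held or released by engulfed bacteria.

**1. Why might her score mislead despite equal adherence?**

Even a mostly extracellular bacterium can enter one line several times more readily than another. ExoS that never reaches RalA could inflate her denominator, making that line look resistant. Cell-associated colony counts cannot repair this, because they combine bacteria inside and outside.

**2. What should she measure first?**

She should infect slides identically, label surface bacteria with antibody, then fix, permeabilize, and label all bacteria in another color. Internal bacteria carry only the later label. She should tally both populations in about 150 cells per line across independent experiments, then compare their between-line ratios with the band ratio.

**3. When is the ranking defensible?**

It is reasonable if uptake is minimal or alike. If internal counts also differ about threefold, she should withhold it and report more cell-associated ExoS accompanying more internalization. That correlation would not exclude an additional injection difference.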